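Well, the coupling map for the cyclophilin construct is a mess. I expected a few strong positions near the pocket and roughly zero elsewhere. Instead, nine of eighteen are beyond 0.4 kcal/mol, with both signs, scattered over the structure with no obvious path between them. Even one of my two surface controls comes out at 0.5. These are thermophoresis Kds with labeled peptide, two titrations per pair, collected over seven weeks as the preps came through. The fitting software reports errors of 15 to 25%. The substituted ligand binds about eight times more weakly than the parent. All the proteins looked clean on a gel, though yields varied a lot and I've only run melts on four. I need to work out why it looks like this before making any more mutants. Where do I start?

Start by measuring how reproducible one coupling energy is, because my best bet is that much of this map is noise. Each value combines four Kds, so errors of 15 to 25% give about 0.2 to 0.3 kcal/mol before averaging. Fit errors also omit variation between days and preps. If the true uncertainty is 0.5 to 0.6, you'd expect about half your positions beyond 0.4, with both signs, even without any coupling. Your surface control fits that picture.

First, use the data you have. Compare duplicates, and plot coupling against date, yield and Kd. A date trend suggests aging peptide or changing buffer, especially if the two ligands were measured on different days. Error in the shared wild-type reference would shift every value together, so it can't explain the scatter alone.

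Next, inspect the raw curves. The weaker ligand may not reach saturation with weakened mutants, leaving Kd poorly defined. Aim for a top protein concentration around twenty times Kd, and report limits where you can't get a plateau. For distorted capillary scans or bumpy traces, spin the samples and try 0.05% Tween 20.

Prep quality comes third. An error in active concentration cancels if both ligands are measured against the same stock together, but may not across preps or weeks. Run melts on the outliers and poor yielders, and repurify any aggregated ones by size exclusion.

The deciding experiment is to repeat wild type, that surface control and three large couplings of mixed sign on three separate days. Run both peptides side by side from one protein dilution series, and include a second wild-type prep. If the couplings shrink or change sign, remeasure the panel in this paired format and trust only values beyond two to three standard errors. If they hold, confirm a couple by anisotropy or ITC, since real couplings needn't form a visible path.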